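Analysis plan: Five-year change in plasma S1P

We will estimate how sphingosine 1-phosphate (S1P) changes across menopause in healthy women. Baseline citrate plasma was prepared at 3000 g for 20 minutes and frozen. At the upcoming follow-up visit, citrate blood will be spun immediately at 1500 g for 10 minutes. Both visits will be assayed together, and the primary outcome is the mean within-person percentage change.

The usual approach would compare visits directly, perhaps discounting follow-up values for extra platelets. Either could create a false decline. Moderate spinning can remove the large platelet contribution, whereas 20 minutes at 2000 g or more can slightly elevate S1P, possibly through erythrocyte compression. Because evidence across laboratories is inconsistent, we will verify this locally.

1. We will first count platelets in fresh plasma from both procedures, since removal varies between labs for reasons not understood. If many persist at follow-up, separated plasma will be re-spun at 15,000 g for 10 minutes before freezing.
2. Only with removal confirmed in both will we anticipate somewhat lower readings from the follow-up procedure.
3. We will split fresh draws between the procedures and estimate R = exp(mean(ln(follow-up procedure/baseline procedure))), using identical citrate dilution corrections.
4. Each woman's change will be c = ln(follow-up/(R × baseline)). We will report 100 × (exp(mean(c)) − 1), bootstrapping both participants and split-sample donors for the confidence interval.

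A decline that disappears after conversion will not be interpreted as biological.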